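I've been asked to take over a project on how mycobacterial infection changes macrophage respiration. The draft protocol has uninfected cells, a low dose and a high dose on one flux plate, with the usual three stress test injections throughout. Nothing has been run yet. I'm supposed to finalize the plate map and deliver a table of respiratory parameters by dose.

Which numbers depend on the background? Basal respiration and leak both do, and the draft measures it only after FCCP. At the high dose, FCCP and then rotenone/antimycin A may leave oxygen consumption higher than where it started. I'd get negative respiration or, less visibly, small positive values that pass for strong dose-dependent suppression.

So I'll give every dose, including zero, two sets of at least six wells. One gets the full sequence. The other gets oligomycin, vehicle and rotenone/antimycin A on the same clock. After normalizing, I'll average the final minima of the vehicle set. Taking that from the last baseline gives basal respiration, and taking it from the oligomycin low gives leak. I can't share one background across doses, because infection alone may raise it.

ATP-linked respiration needs no fix. For maximal respiration the true background is unknown, so I'll try both and say whether the answer changes.

The evidence here is slim, and the oxidative burst explanation is unproven. Overlaying the two sets' final readings will show whether my cells need the correction.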